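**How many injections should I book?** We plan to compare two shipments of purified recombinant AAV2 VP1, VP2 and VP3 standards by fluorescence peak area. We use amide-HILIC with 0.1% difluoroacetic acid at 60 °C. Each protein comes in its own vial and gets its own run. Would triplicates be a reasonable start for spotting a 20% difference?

**Best answer:** You are assigning amounts by elution position, so ask what else could elute there. When related species arrive together, a detector that responds to both credits one with the other's signal.

That happens with whole AAV2 capsids. At 60 °C, VP1 overlaps VP2 and their apparent ratio can halve, which is why stoichiometry is run near 25 °C. But it requires both proteins in the same injection, and yours never share a run.

Keep 60 °C and book triplicates. Areas typically repeat within a few percent, well below the difference you care about. Three proteins from two shipments make eighteen injections, plus your usual blanks. Compare each protein's mean area between shipments.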